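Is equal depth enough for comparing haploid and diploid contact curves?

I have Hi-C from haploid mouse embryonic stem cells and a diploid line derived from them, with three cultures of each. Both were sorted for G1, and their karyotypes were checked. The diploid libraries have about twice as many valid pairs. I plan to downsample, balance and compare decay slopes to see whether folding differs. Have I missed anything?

Your plan is sound. Copy number calls for an extra control when homologs normally lie paired along their length, as in fly somatic cells. There, simulations suggest that a chromosome deprived of its partner refolds and makes relatively more distant contacts, which equal depth cannot correct. Your cells are from mouse, where homologs generally occupy separate territories. Each chromosome already folds without a partner in the diploid, so there is no loss of pairing to model.

Go ahead and downsample raw cis counts to the same total for each chromosome across samples. Balance each chromosome separately, leaving out the first two diagonals. Take the median signal at each distance and fit log P = a + b log s wherever the curves look straight, using the same interval for both lines.

Then compare the difference in b with the variation among your cultures, and confirm it with a second normalization. If it holds, report it as a folding difference between the lines. Your G1 sort has already dealt with differences in cell cycle composition.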